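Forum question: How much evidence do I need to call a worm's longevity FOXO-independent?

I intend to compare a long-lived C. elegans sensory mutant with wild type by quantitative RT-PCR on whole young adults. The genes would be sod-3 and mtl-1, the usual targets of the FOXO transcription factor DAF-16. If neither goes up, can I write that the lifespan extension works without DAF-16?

Best answer: No. In young adult daf-10(m79) sensory mutants at 20°C, neither transcript rises in whole worms, yet most of the added lifespan requires DAF-16. If your mutant is similar, your sentence would be wrong.

Cross in the null allele daf-16(mu86) and measure survival of wild type, both single mutants and the double together. Compare your mutant's percentage gain over wild type with the double's gain over daf-16 alone. Write "partly dependent" if the gain shrinks and "wholly dependent" if it vanishes. Reserve "independent" for a gain that stays the same.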